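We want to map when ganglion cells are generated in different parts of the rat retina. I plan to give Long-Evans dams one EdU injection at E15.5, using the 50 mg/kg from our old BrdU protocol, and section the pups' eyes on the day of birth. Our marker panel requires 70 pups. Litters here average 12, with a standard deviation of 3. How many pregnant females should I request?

The usual approach is to carry over the BrdU dose and divide the target by the normal litter size, but that may count pups that will never be born. EdU is more toxic than BrdU, and the harm develops as labeled cells keep dividing. Above about 25 mg/kg, one injection can reduce a rat litter by term. The whole embryo is exposed, whichever organ you study.

1. Cut the dose to 25 mg/kg. This matters more than anything else here. At 10 to 25 mg/kg, expect nearly normal litters and clearly labeled neurons. The threshold is approximate, and you should verify both outcomes for your strain and for retina.

2. Answer faint staining with better detection first. A recipe for permeabilized 50 µm floating sections is PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Mix it fresh in that order and incubate for 30 minutes, after any in situ hybridization. Try it on a few eye sections.

3. Calculate the treated mean as m = L × r, where L is your usual 12 and r is the fraction retained. At the reduced dose, begin with r near one. A higher dose would need a pilot to measure r, with lost litters entered as zero.

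4. Request the smallest number of dams, n, satisfying n × m − 1.645 × 3 × √n ≥ 70. Seven give roughly 95% assurance. For illustration, losing a quarter of the pups would raise that to ten, and losing half would raise it to fifteen. Any additional injection day needs its own litters.

5. Bring the dams in batches. Compare the first live births with your records and examine the retinas. Check some cortex too, where earlier injections should mark deeper layers. If litters run small while labeling is bright, move toward 10 mg/kg.

This plan covers one injection and collection at birth. Full litters do not guarantee that the labeled ganglion cells are healthy.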